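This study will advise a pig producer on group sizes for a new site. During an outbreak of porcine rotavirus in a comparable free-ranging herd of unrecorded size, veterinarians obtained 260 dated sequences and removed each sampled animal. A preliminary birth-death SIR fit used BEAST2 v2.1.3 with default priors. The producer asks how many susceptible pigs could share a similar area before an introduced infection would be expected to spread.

The requested threshold, (γ + ψ)/β, divides by the per-pair transmission rate β on its own. The preliminary configuration tends to estimate removal γ and sampling ψ well, but can place β about ten times too low and population size N about five times too high, despite convergence. The recommended group could thus be ten times too large.

**Estimation.** We will retain BEAST2's γ and ψ. Approximate Bayesian computation with a tree-shape kernel, which is less accurate for those rates but generally better for N and β, will proceed as follows.

1. We will infer a bifurcating maximum-likelihood tree, then root and time-scale it from sampling dates.
2. Each proposal will generate ten trees, randomly pruned to 260 tips. All trees will be ladderized and rescaled to a mean branch length of one.
3. Similarity K will total Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) across all between-tree pairs of internal nodes. The term d² is the summed squared difference in corresponding child branch lengths. Tips and mismatched child configurations contribute zero.
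4. The score k will be the mean of K(A,B)/√[K(A,A)K(B,B)] over the ten comparisons with the observed tree.
5. Using uniform priors and symmetric proposals, we will run 10,000 steps with acceptance probability min(1, exp[2(k_new − k_old)/τ]). At step t, τ will equal 0.01 + 0.01·exp(−0.0025t), reduced if scores are nearly flat.

**Validation.** Support comes mostly from idealized simulations, and laboratories disagree. The analyst must therefore measure both pipelines' errors on simulated alignments resembling ours, plot N against β, and compare βN between methods. No fixed correction will be applied.

**Reporting.** We will calculate the threshold from the validated β, setting ψ to zero if the new site will not remove sampled animals. The advice assumes comparable per-pair contact, homogeneous mixing, constant sampling, no transmission after sampling, and branching that coincides with transmission.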